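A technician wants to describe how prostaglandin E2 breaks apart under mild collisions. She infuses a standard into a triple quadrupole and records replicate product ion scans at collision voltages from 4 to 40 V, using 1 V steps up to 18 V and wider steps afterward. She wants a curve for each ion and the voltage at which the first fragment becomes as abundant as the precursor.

Relative intensity depends on the energy actually delivered. Write it as I = f(A(E)), where E is the setting and A is the applied energy. Then dI/dE = f′(A) × dA/dE.

Suppose an instrument imposed a floor, so that A = max(A₀, kE). Below E = A₀/k, the derivative would vanish and every setting would repeat one spectrum. This is a possible, unproven explanation for the plateau that lipid mediators often show below normalized collision energy 18 on a Q Exactive HF. There, one plateau point suffices and predictions belong above the edge.

This technician, however, uses a triple quadrupole. An ion of charge q accelerated through voltage E gains energy qE, so dA/dE = q at low settings too. The boundary of 18 does not transfer, and her closely spaced points should stay.

She should normalize each ion to its scan total and fit the full range, for example with

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

adjusting s, δ, μ and σ with σ and E+δ positive. After checking residuals, she reads off the crossing as usual.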